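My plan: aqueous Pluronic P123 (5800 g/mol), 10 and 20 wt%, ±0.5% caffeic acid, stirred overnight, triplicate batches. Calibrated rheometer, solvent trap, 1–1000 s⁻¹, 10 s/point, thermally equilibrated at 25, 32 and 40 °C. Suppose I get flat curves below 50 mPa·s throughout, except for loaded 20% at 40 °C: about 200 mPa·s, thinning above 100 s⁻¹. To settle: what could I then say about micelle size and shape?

Let's start with the timescale. Thinning above 100 s⁻¹ implies relaxation in roughly 10 ms. Could ten seconds per point leave start-up transients, which wouldn't cancel against a faster-relaxing blank? We would need relaxation over seconds, and we are waiting about a thousand relaxation times, so we can dismiss that.

Next, what else differs from the unloaded 20% sample? Caffeic acid adds volume, and crowded spheres are sensitive to that. But it adds only 2.5% of the polymer mass, against a viscosity rise of more than fourfold. Spheres of roughly 10 nm radius also rearrange in microseconds, or within about a millisecond at this viscosity. Our 10 ms points to larger structures.

Equal temperature also needn't mean equal hydration. Caffeic acid can lower the cloud point, so the loaded sample could be clustering or separating while its blank is not. That same dehydration favours rods in P123, usually before clouding, so elongation is likelier. We should still confirm that the sample stays a single phase at 40 °C.

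We could therefore say that caffeic acid promotes larger assemblies at 20% and 40 °C, most likely rodlike or short wormlike micelles that align under shear. The other curves are consistent with compact, roughly spherical micelles, although modest growth or short rods could go unseen below 1000 s⁻¹. This is a qualitative inference, and we would need small-angle scattering or cryo-TEM to confirm the shape or quote dimensions.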